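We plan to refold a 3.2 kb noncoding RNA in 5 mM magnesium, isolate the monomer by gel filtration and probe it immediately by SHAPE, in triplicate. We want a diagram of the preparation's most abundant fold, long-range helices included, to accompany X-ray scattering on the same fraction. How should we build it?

Many would worry about pairing between molecules, but you are isolating the monomer. More interesting is that reactivity will decide which helices enter the model. A rule fitted to typical cases undercounts whenever some of the things you want lack the typical property.

In a search for functional pairings, that is a real risk. SHAPE restraints penalize reactive strands and can hide working helices, probably ones that form briefly or need proteins. Such a search should also draw on a fold without SHAPE.

You, however, want the dominant conformation of the very sample being probed, and a helix that is mostly open there doesn't belong in your diagram. Use ordinary SHAPE-directed folding on the full sequence, with slope 2.6, intercept −0.8 kcal/mol and no maximum pairing distance, and draw that model.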